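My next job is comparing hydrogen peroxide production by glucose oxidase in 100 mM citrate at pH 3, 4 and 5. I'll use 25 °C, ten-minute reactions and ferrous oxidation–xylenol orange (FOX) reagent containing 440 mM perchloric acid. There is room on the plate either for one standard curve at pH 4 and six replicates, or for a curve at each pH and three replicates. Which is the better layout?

The first layout assumes that a powerful reagent makes unlike samples alike. But swamping one difference, such as acidity, needn't equalise the response to the analyte. Any difference left in sensitivity gets credited to the process being studied, and repeats itself in every replicate.

My three citrate solutions could therefore put a slope on the activity profile all by themselves. If they behave as they do with cumene hydroperoxide, I'd overrate pH 5 and underrate pH 3. That standard reads about a quarter higher at the top of this range than at the bottom. With hydrogen peroxide it's only a suspicion, especially as the cause is unknown.

Still, FOX is known to depend on sample buffer and pH under this much acid, by as much as twofold across Tris buffers, so I'll take the second layout. I'll make hydrogen peroxide standards and a blank in each actual reaction buffer, and fit the three linear regions separately. Their slopes should show whether the effect applies here. Each reading, less its no-enzyme control, gets divided by the slope for its own pH.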